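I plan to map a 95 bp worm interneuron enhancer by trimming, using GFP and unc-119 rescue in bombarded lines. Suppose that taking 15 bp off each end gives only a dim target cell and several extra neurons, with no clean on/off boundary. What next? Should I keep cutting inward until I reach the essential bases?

Cutting inward assumes that each shorter piece is a miniature of the original. Once the pattern changes, that is doubtful, because trimming can separate activating sequences from their usual controls. You could end up mapping the fragment's broad activity, having discarded ends that the full enhancer needs.

Deletion and same-length substitution can flatly disagree. A core may glow alone and give nothing between mutated ends. Why, and how often, isn't known.

Go back to the shortest fragment that is still specific. Replace the left 15 bp, the right 15 bp and both, keeping the length, and compare with the corresponding deletions. Count target and other neurons separately. If the tests conflict, add a second replacement sequence and some intermediate native truncations, since a longer piece can be off when a shorter one is on. Confirm any silence in several independent rescued lines, with the intact reporter alongside.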